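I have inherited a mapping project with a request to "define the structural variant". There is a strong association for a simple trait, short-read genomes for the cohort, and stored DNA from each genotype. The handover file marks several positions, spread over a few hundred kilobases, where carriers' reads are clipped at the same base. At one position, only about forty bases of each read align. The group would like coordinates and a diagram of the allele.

Those forty bases catch my attention. So short a match could be a repeat that attracts reads from sequence the reference is missing. The clipping would fall at the repeat's edge and occur only in carriers, even with nothing broken there. If I simply connect the marked positions, I may draw something much too large or in the wrong place.

I will start with my own inventory of the entire interval, including mates and supplementary alignments. Then I will search both parts of the reads against the genome. Do the sites share a repeat, and do the tails match anywhere?

Searches only raise suspicion, so most of my effort goes into reading through each site. I need separate long-range PCRs, with primers in cleanly aligned flanks and room for oversized products, followed by long-read sequencing. I will choose opposite homozygotes so that a short allele cannot mask a long one. Any site where carriers read as reference is probably intact.

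Once I have the allele, I will make a consensus, fix its errors with short reads, and put it into the reference where its flanks dictate. I will rework the junctions until carrier reads pass over them whole.

Then I remap everybody and return to my inventory. This is the test I care about most: the faraway clusters must go too. Noncarriers should appear deleted for the added segment. Anything left sends me looking for a bad assembly or a further variant.

After that I can genotype by depth and junction reads, keeping an eye out for intermediate-length alleles, and condition the association on that genotype. Losing the signal would still leave function untested. I also need related species before choosing a name, since the reference could be the one with a deletion.

I have no good estimate of how often this artefact occurs, and these sites may be real junctions. Until I verify them, my update will say only that associated clipped reads map there.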